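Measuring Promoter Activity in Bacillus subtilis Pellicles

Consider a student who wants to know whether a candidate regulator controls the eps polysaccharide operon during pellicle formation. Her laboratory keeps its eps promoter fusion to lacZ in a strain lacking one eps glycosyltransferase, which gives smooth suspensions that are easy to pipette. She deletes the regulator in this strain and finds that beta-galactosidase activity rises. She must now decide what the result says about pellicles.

So far, the result applies only to cells with blocked polysaccharide synthesis. A deletion shared by two strains does not cancel out if it interacts with the mutation being tested. Even with all other regulators untouched, it can produce an effect that almost disappears when matrix is made.

The student should assay the same fusion in four strains: wild type, regulator mutant, glycosyltransferase mutant and double mutant. All are grown together under pellicle-forming conditions, harvested whole and homogenized. Clumps can distort readings too, so if they persist, she should lyse thoroughly and normalize every strain to total protein.

Within each background, she calculates the ratio and the difference between activities without and with the regulator. The interaction term of a two-way ANOVA on log activity tests whether the ratios differ.

**Conclusions about pellicles must rest on the pair with an intact eps operon.** An effect confined to the other pair, and confirmed in rebuilt strains, is reported as background dependent. Evidence for such interactions is narrow, and these four strains will show whether one occurs here.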